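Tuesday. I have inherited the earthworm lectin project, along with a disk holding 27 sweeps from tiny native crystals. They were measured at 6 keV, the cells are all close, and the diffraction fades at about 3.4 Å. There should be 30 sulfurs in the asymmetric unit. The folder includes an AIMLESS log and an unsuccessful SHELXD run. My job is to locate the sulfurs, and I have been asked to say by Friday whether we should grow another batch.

I can't judge these crystals from that log. The effect I need is about 1%, so imperfect scaling could have erased it, and a new batch might meet the same fate.

My first job is therefore to run every consistently indexed, unmerged sweep through phenix.scale_and_merge, Friedel mates apart, for its local scaling and anomalous weighting. I'll reduce minimum_datafile_fraction to about 0.05 so the short sweeps survive. I won't drop anything just for having no anomalous correlation by itself. Any BLEND clusters get merged in Phenix as well, and must clearly outperform the full set.

What would count as enough? I'd like overall half-set anomalous correlation around 0.6 or above, multiplicity in the hundreds, and I/σ well past 100. Those are loosely established guides, so I'll also compare an XSCALE merge directly.

Then I'll cut where SHELXC shows d″/σ of 1.3–1.4, allow 10,000 SHELXD trials, and test any separate CCall/CCweak group by density modification. I'll request more crystals for long, low-dose sweeps only if the remerged signal stays weak.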